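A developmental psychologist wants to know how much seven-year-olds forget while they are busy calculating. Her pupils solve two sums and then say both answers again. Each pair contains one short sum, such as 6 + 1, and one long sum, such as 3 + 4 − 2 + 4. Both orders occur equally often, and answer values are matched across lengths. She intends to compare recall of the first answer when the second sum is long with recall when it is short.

**1. What differs between her conditions besides the delay?**

The first answer's source differs. The long wait always follows a short sum, and the brief wait always follows a long one. Children recall long-sum answers worse, even though retention starts only when the sum is finished. This handicap can cancel or outweigh the benefit of a brief wait, hiding real forgetting.

**2. Can she correct for this with these pairs alone?**

She cannot, because the first sum's length completely determines the second's. She should mix in short-short and long-long pairs, then compare short-long with short-short, and long-long with long-short. Recall should be marked against the pupil's own answer.

**3. How should she then estimate the two effects?**

For first answers, she should fit logit(P correct) = child intercept + session + b × first sum long + d × second sum long. Here b is the cost of an answer's own sum, and d is forgetting through time and interference together. She should estimate b from her pupils instead of assuming its size.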